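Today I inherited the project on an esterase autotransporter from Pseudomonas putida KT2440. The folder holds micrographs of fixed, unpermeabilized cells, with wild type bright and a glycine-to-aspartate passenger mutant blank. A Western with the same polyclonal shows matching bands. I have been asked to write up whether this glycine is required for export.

Above all, I need a test independent of the folded passenger's epitopes. One substitution might hide them while leaving export and the denatured band normal, though nobody knows how often.

I'll give unfixed cells (10^9/mL) proteinase K at 20 µg/mL and 37°C, timed to strip wild type while sparing a protease-sensitive periplasmic control, then stop and blot beside untreated cells. If the mutant band disappears, it was outside. I'll claim a defect only if it survives, is digested after permeabilization, and shows neither release nor surface staining of an added tag.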